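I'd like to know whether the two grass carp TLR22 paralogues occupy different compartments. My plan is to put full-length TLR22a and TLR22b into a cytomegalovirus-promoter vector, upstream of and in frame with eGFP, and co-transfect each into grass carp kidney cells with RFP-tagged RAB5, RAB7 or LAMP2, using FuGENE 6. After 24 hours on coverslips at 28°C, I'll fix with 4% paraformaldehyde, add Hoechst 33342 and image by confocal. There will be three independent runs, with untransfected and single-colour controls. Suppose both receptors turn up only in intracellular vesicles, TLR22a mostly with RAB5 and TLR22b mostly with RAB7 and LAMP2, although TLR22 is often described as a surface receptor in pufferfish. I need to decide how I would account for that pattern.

I would read this as differential sorting of the paralogues in these cells, with TLR22a mainly in early endosomes and TLR22b mainly in late endosomes and lysosomes.

RAB5 marks early endosomes, while RAB7 and LAMP2 give two agreeing indications of the later compartments. Single-colour controls address bleed-through, and untransfected cells address autofluorescent vesicles.

Could strong expression or the tag have pushed surface receptors inside? The eGFP is at the C-terminus, leaving the signal peptide free to work. Overloaded or misfolded receptors would typically accumulate in the endoplasmic reticulum, giving a network pattern that is absent here. Both constructs also share the promoter, tag, cells and timing, so a general expression artefact is a poor explanation for their reproducibly different destinations.

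The pufferfish description need not conflict with this. Carp and pufferfish are distantly related, and duplicated receptors can acquire different sorting signals. Endosomal residence also suits a receptor associated with sensing double-stranded RNA. I'll report that the tagged paralogues favour different endosomal compartments, consistent with specialisation after duplication, and quantify marker overlap per cell across the three runs.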